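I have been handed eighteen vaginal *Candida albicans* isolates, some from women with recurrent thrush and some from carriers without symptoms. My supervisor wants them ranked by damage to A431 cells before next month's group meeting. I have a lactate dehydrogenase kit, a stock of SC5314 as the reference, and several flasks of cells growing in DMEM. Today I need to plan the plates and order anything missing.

My first instinct is to use the DMEM already in the fridge, but what does the fungus need? It needs hyphae to do damage, and most vaginal isolates hardly make them in serum-free DMEM. SC5314 does, so I could get a beautiful control and eighteen uninformative readings. I will order phenol red-free RPMI-1640.

I will seed about 5 × 10⁴ cells per well, grow them to confluence in RPMI with 10% serum, and withdraw serum overnight. Both the medium change and the yeasts will go in as 100 µL of the new RPMI without serum. At one yeast per hundred cells, that cell count needs 500 yeasts. That dose should separate isolates by 24 hours, although it is not known to be optimal.

I will try a few isolates first, checking for hyphae, healthy uninfected cells and signal above background. About a fifth of SC5314's damage would be unsurprising.

Then I will rank on 100 × (isolate − uninfected)/(SC5314 − uninfected) over separate experiments. I cannot use the women's symptoms to check my ranking, because symptoms do not reliably predict damage.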